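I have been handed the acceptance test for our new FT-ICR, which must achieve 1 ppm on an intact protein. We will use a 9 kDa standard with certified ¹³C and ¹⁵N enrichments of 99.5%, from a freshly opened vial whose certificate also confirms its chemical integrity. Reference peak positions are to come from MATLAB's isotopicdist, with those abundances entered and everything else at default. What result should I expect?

People would ask whether the standard has oxidized or degraded, but a fresh, certified vial makes that unlikely.

The weaker link is that my reference values are computed, by a method set up for quite different material. Outside its intended range, a method can carry a bias that its tidy output doesn't reveal. If I define that output as correct, all its error is booked against whatever I am testing.

In this test, the reference comes from a natural-abundance simulator, and the blame would fall on the spectrometer. I could reject a sound instrument, or worse, recalibrate it to the wrong masses and spoil later measurements.

I should expect an apparent failure even if the instrument is perfect. So near full enrichment, isotopicdist with only its abundances changed can be out by more than 15 ppm, about 0.14 Da at this size. The window, point count and monoisotopic reference are probably involved. With so little evidence, and no known direction, I can't simply subtract that figure.

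I'll build the reference list in emass, which computes each centroid directly. Its result at 100% must agree, well within 1 ppm, with the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. At 99.5%, its mean mass must equal the sum of the abundance-weighted atomic masses. Only then will I hold the instrument to 1 ppm against that list.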